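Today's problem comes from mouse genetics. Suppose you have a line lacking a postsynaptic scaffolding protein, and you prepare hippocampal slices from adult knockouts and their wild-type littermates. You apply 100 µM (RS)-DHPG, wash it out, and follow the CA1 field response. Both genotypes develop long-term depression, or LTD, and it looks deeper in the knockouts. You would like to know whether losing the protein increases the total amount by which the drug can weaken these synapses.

You cannot tell yet. In adult rat CA1, 100 µM yields only about half the attainable LTD, even though it nearly saturates receptor assays. The half-maximal concentration, or EC50, is around 120 µM dorsally and 70 µM ventrally. If mice are similar, your knockouts could simply be more sensitive while having the same ceiling. Those rat values rest on little evidence, so you must locate the mouse plateau yourself.

Begin with the decision that matters most, which is to go up to millimolar concentrations. Assign each slice to vehicle, 10, 30, 100, 300 or 1,000 µM, and include 3 mM for dorsal tissue. If you can afford just one concentration, choose 1 mM. Going to 200 µM won't get you there.

Next, prepare the drug. You need about 3.7 mg for 20 mL at 1 mM. Dissolve it freshly in saline and check the pH, because a 10 mM aqueous stock would dilute your salts by a tenth.

Cut every brain the same way, and keep about four complete slices from your chosen end, since both position and cutting method affect LTD.

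Now collect an input/output curve from one to ten times threshold, apply the drug for ten minutes, and repeat the curve after 40 minutes of washout. Regress EPSP slope on fibre volley amplitude to allow for fibre recruitment. Percentage LTD is 100 × (1 − gradient after / gradient before).

Then fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. Use extra sum-of-squares F tests to ask separately whether the genotypes differ in maximum and in EC50.

Finally, believe a maximum only when the top two concentrations agree and its confidence interval is narrow. Any other readout needs its own curve. Millimolar selectivity is unverified, so show that volleys remain stable and that blocking mGlu1 and mGlu5 together prevents the effect.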